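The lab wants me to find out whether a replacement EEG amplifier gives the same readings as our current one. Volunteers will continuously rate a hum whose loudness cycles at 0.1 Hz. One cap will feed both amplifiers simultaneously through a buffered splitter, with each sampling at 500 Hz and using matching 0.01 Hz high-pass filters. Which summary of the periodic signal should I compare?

Unequal filtering would be most people's first concern at this frequency, but the filters match.

I do notice a task running in step with a stimulus, so a combined score will have more than one origin. That misleads when the whole is attributed to one part, as when an expert's misplaced landmarks are counted as the error of a brain-alignment program. Continuous rating can add harmonics at this pace, and their sum would then exaggerate the auditory response.

But I'm making no claim about hearing. Both amplifiers receive the same voltages at the same moment, and whatever rating adds is simply more signal that both should reproduce. It cannot make two equivalent instruments disagree.

I'll use the standard sum of baseline-corrected peaks at 0.1, 0.2 and 0.3 Hz, from the same channels and whole-cycle segments on each device. Then I'll plot each pair's difference against its mean and report the bias and limits of agreement.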